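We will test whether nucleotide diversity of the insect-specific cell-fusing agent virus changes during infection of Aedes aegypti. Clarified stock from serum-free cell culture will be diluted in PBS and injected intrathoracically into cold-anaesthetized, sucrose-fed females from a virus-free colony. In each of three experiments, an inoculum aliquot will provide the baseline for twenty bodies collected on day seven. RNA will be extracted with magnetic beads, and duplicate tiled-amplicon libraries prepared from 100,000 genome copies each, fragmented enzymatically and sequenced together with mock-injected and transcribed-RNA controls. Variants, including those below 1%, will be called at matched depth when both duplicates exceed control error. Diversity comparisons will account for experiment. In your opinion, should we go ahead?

Rare-variant sequencing depends on having enough authentic viral templates. At 100,000 genome copies, a 0.5% variant starts with roughly 500 copies, leaving useful sampling even after inefficient reverse transcription. Duplicate libraries address sporadic errors, while transcribed RNA reveals systematic errors from copying, fragmentation and sequencing. Matching input and depth makes the inoculum and bodies reasonably comparable.

The host raises a more particular concern, because Aedes aegypti can carry integrated fragments related to this virus even in a virus-free colony. If amplified, these could masquerade as variants in bodies. However, mock-injected mosquitoes should expose such products, especially with no viral template competing for primers. They would also reveal an unnoticed colony infection.

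Residual inoculum could make diversity appear unchanged if the virus failed to replicate. Yet this is its natural host, injection bypasses the midgut, and seven days should allow progeny to greatly outnumber the small injected dose. Unpackaged RNA in the stock could make the baseline differ somewhat from the infectious population, but that bears on why diversity changes, and the stated aim is to test whether it does. Primer mismatches could distort frequencies, although a week of divergence from a shared stock is unlikely to produce enough of them to drive a genome-wide result. Finally, twenty bodies share each baseline, a dependence that accounting for experiment addresses.

None of these risks appears large enough to warrant a change, so the study should go ahead as planned. Confidence is fairly high that it will give an interpretable comparison of diversity between the inoculum and mosquito bodies seven days after injection.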